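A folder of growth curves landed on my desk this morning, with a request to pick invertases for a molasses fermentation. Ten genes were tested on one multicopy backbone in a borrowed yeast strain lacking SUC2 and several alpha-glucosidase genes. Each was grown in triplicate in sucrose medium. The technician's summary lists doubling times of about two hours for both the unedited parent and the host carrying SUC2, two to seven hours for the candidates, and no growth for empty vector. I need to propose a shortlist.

With a borrowed strain carrying this many deletions, my first thought is whether it can grow fast enough to tell enzymes apart. Successive edits sometimes leave a defect that sets a low maximum rate. When that happens, even the native gene leaves the host far behind wild type, and very different enzymes finish level. I would then have to remake the deletions in a healthy strain.

The summary answers that. The SUC2 rescue and the unedited parent both double in about two hours on sucrose. Since µ = ln(2)/doubling time, each grows at roughly 0.35 per hour, and their ratio is about one. This host reaches full speed, so there is no reason to rebuild it. The ordinary comparison will do.

1. I will subtract the medium blank, plot ln(OD) against time, and fit the straight exponential stretch of each curve, leaving out lag and saturation.

2. I will calculate the mean and standard deviation of the three slopes for each gene. The empty vector gave no growth, so I can credit growth to the introduced genes.

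3. I will divide each mean by the SUC2 rescue rate and sort the candidates, treating gaps no larger than the replicate scatter as unresolved.

4. If several tie at the parent's rate, I will report them all as sufficient for full growth. Should we need to separate them, an invertase activity assay can show whether they really are alike.

5. I will send the leaders for small molasses fermentations to measure ethanol and by-products, because the fastest grower need not give the best yield.

My report will say that the order applies to this multicopy vector. If we later integrate a single copy, we should retest the finalists in that form. I can start fitting the existing curves this afternoon.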